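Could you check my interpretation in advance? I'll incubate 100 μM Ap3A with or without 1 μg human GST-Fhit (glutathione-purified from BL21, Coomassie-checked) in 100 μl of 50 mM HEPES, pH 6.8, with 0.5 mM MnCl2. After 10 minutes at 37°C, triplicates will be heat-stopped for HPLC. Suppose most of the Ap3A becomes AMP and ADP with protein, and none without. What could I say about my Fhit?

Cleavage of Ap3A into AMP and ADP is the expected Fhit reaction, and Mn²⁺ at pH 6.8 suits the enzyme. The mixture contains 10 nmol of substrate and roughly 23 pmol of fusion subunits, taking each as about 43 kDa. Converting most of the substrate in ten minutes requires an average of roughly 0.4 to 0.7 turnovers per second, comfortably within Fhit's capability. The protein-free control shows that the metal, buffer and heat stop do not cause the cleavage.

One alternative is a co-purifying E. coli enzyme such as ApaH, which a Coomassie gel cannot strictly exclude. However, a similarly sized contaminant at 0.1 to 1% of the protein would need roughly tens to hundreds of turnovers per second on Ap3A to explain the result. That requires both appreciable retention through washed glutathione resin and high activity in this buffer. It is much less likely than the main protein performing its known reaction. A parallel GST-only or catalytically impaired H96N preparation would make the attribution formal if needed.

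The other limit is substrate depletion. Once most of the Ap3A has gone, the endpoint says little about speed, because a reaction finishing in two minutes looks like one finishing in nine. This matters for comparing preparations or testing regulators, but does not weaken a demonstration of activity.

The result would support saying that the purified GST-Fhit is an active Ap3A hydrolase, yielding the expected AMP and ADP with its tag attached. Its specific activity would be at least roughly 0.5 to 1 μmol per minute per mg, depending on the fraction converted. An actual rate would require less enzyme or shorter incubations, keeping conversion below about 10 to 20%.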